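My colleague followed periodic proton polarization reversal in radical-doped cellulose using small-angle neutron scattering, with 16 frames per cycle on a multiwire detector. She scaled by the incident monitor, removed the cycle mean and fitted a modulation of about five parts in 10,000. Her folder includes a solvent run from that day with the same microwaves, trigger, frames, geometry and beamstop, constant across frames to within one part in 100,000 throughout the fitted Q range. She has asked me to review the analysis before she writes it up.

Her reduction is appropriate. The concern with signals this small is that a wire detector may modulate its own response in step with the framing. Leaked beam can then spread that modulation along the wires into low Q, where subtracting the cycle mean leaves it untouched. When that happens, the varying part of an identically cycled blank has to be subtracted too.

Her solvent run settles the question. It had the same opportunity to show the effect, and it is flat to a level about fifty times below her signal. Subtracting its varying part would change nothing of consequence and would add some noise. She can finish by the ordinary route.

1. Keep the incident monitor scaling. It accounts for the neutrons delivered in each frame without relying on a few bright detector pixels.

2. Average radially and form Z(Q,k) = I(Q,k) − ⟨I(Q)⟩, where k labels the frame and the brackets denote the cycle mean. This removes the static background, which is the only instrumental background evident here.

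3. Calculate C = (1/8)ΣZ cos(2πk/16) and S = (1/8)ΣZ sin(2πk/16) at each Q, propagating the counting errors. Both are needed because the sample's response can lag behind the microwaves.

4. Compare the reconstructed oscillation with the frames, and add higher harmonics only if the residuals show structure.

5. Fit the polarization model to the cellulose coefficients. Include polarization-dependent incoherent scattering, which is a real contribution from the sample, and constrain the bulk polarization by NMR. No extra time-dependent detector background is needed.

6. Report the amplitude and time constant with their uncertainties, and state the solvent's upper limit so that readers can see why no further subtraction was made.

That limit applies to this arrangement, so a later experiment with different framing or a moved beamstop will need its own check. The present analysis can go ahead as she did it.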